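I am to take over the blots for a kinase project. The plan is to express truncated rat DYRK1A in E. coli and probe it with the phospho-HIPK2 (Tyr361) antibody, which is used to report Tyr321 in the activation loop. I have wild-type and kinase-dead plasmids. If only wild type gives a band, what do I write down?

I write "tyrosine autophosphorylation". This antibody still detects bacterially expressed Y321F, which cannot carry a phosphate at position 321. My kinase-dead lane would never expose that, since it loses autophosphorylation everywhere at once.

To name the residue, I need equal amounts of wild type, kinase-dead and Y321F from my own system on one blot. Y321F signal above the kinase-dead background means I treat the antibody as not site-specific. A blank Y321F lane supports specificity only if that mutant still autophosphorylates elsewhere. With my two plasmids, I will leave Tyr321 out of the legend.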